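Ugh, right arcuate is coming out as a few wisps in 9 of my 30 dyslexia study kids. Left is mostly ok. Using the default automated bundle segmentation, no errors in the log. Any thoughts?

My best bet is that the default tracking is losing a small tract. The right arcuate is often smaller than the left and hard to reconstruct, even in typically developing children, so wisps don't mean it is absent or related to dyslexia.

Take three bad cases and a good one, and look for the green front-to-back band lateral to the corona radiata on colour FA. Then extract the tract manually from the whole-brain tractogram, with a coronal ROI near the central sulcus and an axial ROI on the descending temporal limb. That separates the main causes:

1. If the manual bundle is also thin, tracking is probably failing at crossings. Switch from tensor or deterministic tracking to probabilistic constrained spherical deconvolution. Start with an FOD cutoff around 0.05 to 0.1, a 45 degree angle limit and five times as many seeds. Extra seeds alone won't fix a tensor model.

2. If the manual bundle looks healthy, segmentation is rejecting it. Adult templates can fit children poorly, so overlay the warped ROIs or atlas bundle on each child and compare counts before and after cleaning. Improve the registration, dilate the ROIs by 2 to 3 mm or relax the cleaning, depending on where the loss occurs.

3. If the colour FA looks noisy or striped, suspect motion. Compare motion and outlier slices between the nine and the other 21, and rerun eddy with outlier replacement if you haven't. The decent left side makes this less likely, but a smaller tract fails first.

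If it stays sparse, try TractSeg, which segments directly from fibre orientation peaks. Treat any remaining failures as missing rather than zero, since FA from a few wisps is unreliable.

Whatever you change, rerun both hemispheres in all 30 with the same settings, ideally blind to reading scores. Also check whether the nine differ in age, group or reading ability, because dropping them could bias your laterality results.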